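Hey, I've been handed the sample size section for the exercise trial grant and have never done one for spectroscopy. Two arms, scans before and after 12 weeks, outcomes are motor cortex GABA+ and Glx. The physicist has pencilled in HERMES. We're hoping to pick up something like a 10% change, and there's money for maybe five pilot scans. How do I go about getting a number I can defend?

Base the number on published test-retest variability. I'd expect roughly 40 to 85 recruits per arm.

1. Make GABA+ primary, and ask whether you need glutathione. If not, MEGA-PRESS generally gives more repeatable GABA+ than HERMES. Either way, add three minutes of short-echo PRESS or semi-LASER for Glx, since edited estimates can rank people differently from short-echo values, which rescaling can't fix. With HERMES alone, make Glx exploratory and prespecify the GABA difference spectrum, as the sum tends to be more variable in adults. This varies between setups, so compare both in existing local data.

2. Find within-person coefficients of variation (CVs) for your sequence and region, ideally from scans weeks apart. For GABA+, 10 to 15% is a reasonable planning range.

3. Define the effect as a 10% difference in change between arms. The SD of change is 1.41 times the CV.

4. For 80% power at two-sided 5%, completers per arm are about 16 × (SD of change / effect)². CVs of 10, 12 and 15% give 32, 46 and 72. Making short-echo Glx co-primary adds about 20%.

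5. Divide by 0.85 for dropout and unusable spectra, giving 38, 55 and 85. Show all three, and specify baseline-adjusted ANCOVA, which adds some power.

Use the pilots to check placement and spectral quality, because an SD from five people could be out twofold or more. Include a blinded variance review halfway through the trial. If the numbers are unaffordable, powering for a 15% change cuts them by more than half, provided that effect is plausible.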